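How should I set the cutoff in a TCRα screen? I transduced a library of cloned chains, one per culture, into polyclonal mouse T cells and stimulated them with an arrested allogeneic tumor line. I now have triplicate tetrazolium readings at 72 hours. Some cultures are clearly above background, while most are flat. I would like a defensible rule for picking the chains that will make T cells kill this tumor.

A flat proliferation reading can come from T cells that kill the tumor perfectly well. No cutoff on your present data will fix that, and you could be missing around half the killers. Splenocytes can reveal them, perhaps through better costimulation or a wider range of peptides, although neither explanation is proven. Rerun the whole library with two stimulators.

1. Obtain splenocytes from a strain with the tumor's MHC haplotype, and control splenocytes from the responder strain. Give them 25 µg/mL mitomycin C for 45 minutes at 37°C, followed by three washes. Use 300,000 per round-bottom well.
2. Give your tumor and a syngeneic tumor 50 µg/mL for 60 minutes, and wash them. Use 50,000 per flat-bottom well.
3. Add 100,000 responders, for a final volume of 200 µL, and include wells without stimulators. Read triplicates at 72 hours, then do an independent repeat.
4. Analyze each assay by itself with ANOVA and Tukey's correction. Call a chain positive if its allogeneic response is significantly above its own syngeneic and unstimulated values, and above the allogeneic responses of untransduced and vector-only cells.
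5. **Take forward every chain positive in either assay.** This is the decision that matters most. Some killers register only with spleen and others only with tumor.
6. Mix candidates with untreated fluorescent tumor cells at 2:1. After 24 hours, stain with propidium iodide and divide dead fluorescent targets by total fluorescent targets. Accept chains that kill significantly above control T cells and leave the syngeneic tumor unharmed.

The last step is essential because splenocytes may carry antigens your tumor lacks. Conversely, they cannot reveal a tumor-specific response unless you supply the antigen.

The size of the loss is uncertain, and it may be smaller with a costimulatory tumor or a more sensitive readout. Tabulate both screens against killing to see yours. Test some double negatives too, or all of them if there are few.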